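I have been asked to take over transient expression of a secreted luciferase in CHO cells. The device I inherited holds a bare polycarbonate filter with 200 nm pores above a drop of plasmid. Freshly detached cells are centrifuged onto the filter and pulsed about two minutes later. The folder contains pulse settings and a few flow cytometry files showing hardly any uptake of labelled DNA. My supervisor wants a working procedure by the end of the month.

The usual move would be to raise the voltage, trusting the spin to have sealed the cells over the pores. But a cell can rest on a filter without gripping it, and stronger pulses could harm it while leaving that gap open.

I should test the surface first. INS-1 cells pulsed this quickly take up very little on bare, PVP-coated or fibronectin-coated polycarbonate, and dramatically more on alumina. Faster adhesion is the likely reason, although it is inferred, and I cannot assume CHO cells behave identically.

I will have filters coated with about 12 nm of alumina by atomic layer deposition at 90 °C and run them beside the bare ones. Both get a one-minute spin at 200g, our two-minute delay and identical pulses. I will read labelled plasmid immediately and watch spare filters for clumping over five hours.

Then I will reseed known numbers and measure luciferase and absolute counts at 48 hours, including untreated and plasmid-free pulsed controls, because better delivery may cost me cells.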